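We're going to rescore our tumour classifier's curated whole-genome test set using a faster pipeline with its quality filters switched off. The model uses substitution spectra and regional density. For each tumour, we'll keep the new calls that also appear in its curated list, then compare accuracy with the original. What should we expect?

Unfiltered output going into a model trained on clean data sounds risky. A mistake repeated across samples can do outsized harm, probably by tilting them all one way. Indeed, one false substitution in guanine repeats can cause most of a tumour classifier's lost accuracy.

That requires extra false calls to enter the input, though. You keep only calls already on the curated list, so whatever the fast pipeline invents is discarded before scoring.

If it finds nearly all the curated mutations, expect accuracy close to the original. Any real decline will reflect mutations that it missed. Go ahead, and report the fraction of curated calls recovered alongside the accuracy.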